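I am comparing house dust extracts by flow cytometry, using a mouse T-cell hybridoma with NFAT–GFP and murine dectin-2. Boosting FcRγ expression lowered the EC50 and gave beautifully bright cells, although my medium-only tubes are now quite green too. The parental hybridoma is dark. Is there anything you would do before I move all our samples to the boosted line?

Yes. Dectin-2 is probably detecting the culture's own glycans, though evidence across lines is thin. Culture the cells for 48 hours with 25 mM mannose, 25 mM galactose or neither, then read GFP after a 16-hour mock stimulation. Dimming by mannose alone supports that explanation, provided an unrelated stimulus still works normally.

Also, brighter and more sensitive cells can carry less information about dose. Titrate both versions, bin GFP, and maximize the mutual information between dose and GFP over dose probabilities, correcting for sample size. Let that capacity guide your switch.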